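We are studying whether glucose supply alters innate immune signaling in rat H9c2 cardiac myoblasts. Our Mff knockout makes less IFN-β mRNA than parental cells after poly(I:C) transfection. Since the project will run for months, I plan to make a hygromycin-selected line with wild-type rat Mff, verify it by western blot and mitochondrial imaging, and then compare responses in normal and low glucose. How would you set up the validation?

I would validate by phosphorylation and start with transient expression. In a selected line, wild-type Mff can become so phosphorylated at its inhibitory AMPK site that IFN-β stays near knockout levels. It would still appear on your blot and drive fission, so you could approve a line with little response left for low glucose to suppress.

First, identify the residue matching serine 146 in your rat isoform. Transfect wild-type Mff without selection, giving parental and knockout controls equal empty vector. About a day later, transfect well-fed cells with 1 µg/mL low-molecular-weight poly(I:C), leaving some wells unstimulated, and measure IFN-β at eight hours. In matched lysates, divide the phosphorylated Mff signal by total Mff. Begin varying glucose once that ratio resembles the parental value and induction exceeds the knockout control.

A stable S146A equivalent should restore induction, but it largely escapes AMPK. It is a useful comparison in your glucose experiment, though it cannot represent normal regulation. This advice rests on limited mouse fibroblast evidence, so check the ratio in any H9c2 line you select.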